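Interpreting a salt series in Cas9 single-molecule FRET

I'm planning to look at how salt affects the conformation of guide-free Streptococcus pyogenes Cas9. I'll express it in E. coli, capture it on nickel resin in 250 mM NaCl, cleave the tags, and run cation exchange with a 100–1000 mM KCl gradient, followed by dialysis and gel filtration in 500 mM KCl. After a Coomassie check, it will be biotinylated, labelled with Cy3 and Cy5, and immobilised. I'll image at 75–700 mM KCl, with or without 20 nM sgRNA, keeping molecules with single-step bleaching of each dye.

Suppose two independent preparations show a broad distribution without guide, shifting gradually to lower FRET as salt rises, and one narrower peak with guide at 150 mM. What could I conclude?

Let's imagine our interpretation turns out wrong despite clean gels and single-step bleaching, and trace back to what we missed. One candidate is bacterial nucleic acid. Cas9 binds RNA, Coomassie would not show it, and two preparations could share the same contamination. We might then be watching a mixture of free and bound protein, with salt releasing the RNA.

How much would that take? To shape the whole histogram, a sizeable fraction of molecules, roughly tens of percent, would have to remain bound. Nickel capture at 250 mM NaCl could well carry nucleic acid along. But cation exchange then selects against negatively charged complexes, and gel filtration in 500 mM KCl separates loosely bound material. A contaminant would have to survive that salt yet respond gradually to salt during imaging. Conversion to one peak with guide also argues against a large, tightly blocked population. So this is unlikely, and absorbance before labelling gives us an easy check. Clean protein should have an A260/A280 near 0.6, whereas a 100-nucleotide RNA on just one molecule in ten would raise it to roughly 1.

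The other blind spot is the dyes, because single-step bleaching counts them without showing that their brightness and mobility stay constant. KCl is a weak quencher of these cyanines, so we would expect modest effects, and the bleaching steps let us check the correction factor at each salt concentration. The narrower peak with guide also shows that labelling and immobilisation do not impose the full breadth by themselves.

We can reasonably conclude that guide-free Cas9 occupies a range of conformations, that rising salt favours those with the labelled sites farther apart, and that guide binding at 150 mM selects a more defined state. This fits electrostatic contacts helping to hold those regions together, although one dye pair cannot establish global expansion or identify the contacts.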